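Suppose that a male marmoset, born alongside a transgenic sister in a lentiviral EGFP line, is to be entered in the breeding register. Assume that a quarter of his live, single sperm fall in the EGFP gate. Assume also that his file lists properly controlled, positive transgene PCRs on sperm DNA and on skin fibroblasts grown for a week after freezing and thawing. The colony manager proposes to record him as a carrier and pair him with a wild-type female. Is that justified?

Yes. A call of this kind goes wrong when it rests on sperm fluorescence, blood or untreated skin. A non-carrier marmoset with a transgenic littermate can have about a third of his sperm score fluorescent, even with careful gating, while his sperm DNA is PCR-negative. The cause of that fluorescence is unsettled. Such males also routinely test PCR-positive in blood and untreated skin, because both contain cells from the littermate.

This male's file, however, already holds the two results that decide the matter. The transgene is present in his sperm DNA, which distinguishes him from a fluorescent non-carrier. It is also present in fibroblasts that were frozen, thawed and recultured for longer than the required 5 days, a treatment that depletes his sister's cells. Whatever makes his sperm bright, the evidence for carriage stands without it.

The figure of one quarter does not forecast how many of his offspring will be transgenic, but the manager is making no such forecast. Register him as a carrier and set up the pairing as proposed.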